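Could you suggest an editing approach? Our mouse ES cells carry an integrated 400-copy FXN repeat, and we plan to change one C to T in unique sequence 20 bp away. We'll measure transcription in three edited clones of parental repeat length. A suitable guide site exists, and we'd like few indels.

A nickase-based cytosine base editor is the usual choice, though nicking beside a repeat gives me pause, since its effects differ between motifs for unknown reasons. Nicks lengthen the C9orf72 repeat but may yield no gains at FXN, where a wild-type Cas9 break expands a few percent of clones.

That only hurts someone who needs a longer tract. You want the length you already have, so a lack of expansions costs you nothing.

Go ahead with the base editor. Pick clones and sequence the site for your substitution and any bystander edits. Labs report mixed results on how repeats respond to nicks, so check length during ordinary genotyping, and keep three that match the parent.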